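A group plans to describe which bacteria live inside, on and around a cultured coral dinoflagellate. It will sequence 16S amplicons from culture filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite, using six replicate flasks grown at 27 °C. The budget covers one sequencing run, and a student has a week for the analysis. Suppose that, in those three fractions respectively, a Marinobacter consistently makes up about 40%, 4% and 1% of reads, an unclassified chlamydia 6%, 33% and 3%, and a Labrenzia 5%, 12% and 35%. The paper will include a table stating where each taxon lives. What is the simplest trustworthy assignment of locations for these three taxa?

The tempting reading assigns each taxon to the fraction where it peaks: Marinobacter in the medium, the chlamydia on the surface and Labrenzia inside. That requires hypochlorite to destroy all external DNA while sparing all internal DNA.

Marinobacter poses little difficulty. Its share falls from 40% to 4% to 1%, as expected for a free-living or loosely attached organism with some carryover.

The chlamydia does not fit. Its known relatives replicate only inside eukaryotic cells, but they spread as extracellular particles, so it could be both inside and on the alga. Can the fall from 33% to 3% separate these possibilities? Bleach might be removing abundant attached particles, or it might be reaching and destroying internal DNA. Either effect would recur in all six flasks, so consistency does not help. The rinsed cells' 33%, against 6% in the filtrate, supports close association, but the bleached fraction cannot say what share is inside.

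Labrenzia needs similar restraint. Its rise from 12% to 35% requires only that its DNA survive better than the rest, which shelter in wall material or mucilage could also achieve.

The table should list Marinobacter as mainly free-living or loosely associated, and both other taxa as closely associated with location unresolved, giving the percentages for each. One footnote should explain that lineage makes an intracellular stage likely for the chlamydia, that Labrenzia's persistence is compatible with internal residence, and that settling either would take imaging such as confocal FISH. Confidence in these associations is fairly high, and reporting them needs no further sequencing.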